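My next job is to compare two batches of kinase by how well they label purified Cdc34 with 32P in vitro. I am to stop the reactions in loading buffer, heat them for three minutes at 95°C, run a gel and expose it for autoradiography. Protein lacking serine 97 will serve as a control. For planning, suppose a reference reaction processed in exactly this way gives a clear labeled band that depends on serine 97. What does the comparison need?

Seeing Cdc34 and 95°C together makes me pause. When yeast cells are extracted by heating in SDS, the phosphoserine 97 western signal is lost, even with fluoride and EDTA. If I were blotting cell extracts with that antibody, I would use unheated glass-bead lysis.

Here, though, the reference reaction goes through the very heating step I will use and retains label that depends on serine 97. That answers the concern directly. My substrate is also already purified, so there is nothing to release from cells, and I am detecting radioactivity without relying on an antibody. Beads would have nothing to do.

My effort belongs in making the comparison fair. I will match the substrate, labeled ATP and amount of kinase between batches, and sample while incorporation is still linear. I will include a reaction without kinase and the control lacking serine 97, stain the gel to check loading, and avoid saturating the exposure.

I will keep the three minutes at 95°C and run the assay as written.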